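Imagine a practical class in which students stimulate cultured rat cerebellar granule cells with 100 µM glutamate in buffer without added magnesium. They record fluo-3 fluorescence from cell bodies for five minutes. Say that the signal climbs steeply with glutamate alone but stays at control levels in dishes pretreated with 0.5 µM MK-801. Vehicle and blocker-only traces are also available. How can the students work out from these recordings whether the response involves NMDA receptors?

Most people would first compare the rises with and without the blocker, and here that is the right calculation.

A cell's brightness depends on both its dye content and its free calcium. Dividing background-corrected fluorescence F by its baseline F₀ adjusts for loading, giving P = 100 × F/F₀. Handling can also shift the signal, so subtract the matching control at each time:

A = P(glutamate) − P(vehicle)

B = P(glutamate + MK-801) − P(MK-801 alone)

The fraction of the fluorescence response removed by the blocker is then 1 − B/A. Calculate it at one and five minutes.

These quantities describe somatic free calcium, so finding B equal to A would not establish that influx was absent. With 7.5–10 µM tetrabromobisphenol A, for example, these cells have NMDA receptor-dependent influx despite a somatic rise that ignores MK-801. The class, however, is using glutamate, and B is close to zero. The blocked fraction is therefore close to one, and the receptors' role is already visible. The students should conclude from their traces that the response involves NMDA receptors.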